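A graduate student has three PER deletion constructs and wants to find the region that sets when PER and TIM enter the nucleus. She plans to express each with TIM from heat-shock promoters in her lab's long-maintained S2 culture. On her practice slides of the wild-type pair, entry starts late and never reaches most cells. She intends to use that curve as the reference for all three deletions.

Question 1. What must she check before trusting the reference curve?

She must find out whether importin α1 is limiting. This receptor binds TIM, which carries PER, and some sublines appear to make too little. A transport bottleneck could give every deletion the same sluggish curve. She should immunoblot for the receptor and, above all, compare wild-type PER and TIM plus importin α1 against the pair plus empty vector. Earlier or more complete entry reveals limited capacity. The importin must be full length, since removing its importin-β-binding domain tightens TIM binding but impairs import.

Question 2. How should she then compare the deletions?

Unless her cells prove efficient, she should include a constant amount of constitutive importin plasmid, with parallel wells lacking it in case a surplus conceals small defects. Roughly two days later, she should heat-shock at 37°C for 30 minutes and fix at 0, 1, 2, 3, 4, 6 and 8 hours. Working blind and in one subline, she should score 100 or more cells per condition, tally nuclear and uniform cells separately, and compare onset and plateau.

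She needs three controls containing importin. PER without TIM should be cytoplasmic, TIM without PER should be uniform in up to half of cells, and TIM with a mutated nuclear localization signal should block entry of both partners. Efficient cells may need no supplement. There, importin α1 knockdown should confirm dependence by excluding PER and TIM from nuclei while sparing CLOCK.

Question 3. What can she conclude if importin shortens the wait?

She can conclude that import capacity contributes to the lag in her culture. Overexpression does not appear to change period in flies, so the clock may be limited elsewhere. Support for low endogenous importin is thin, phosphorylation also regulates entry, and efficient cells can still show long lags. Any proposed timing region needs testing in pacemaker neurons.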